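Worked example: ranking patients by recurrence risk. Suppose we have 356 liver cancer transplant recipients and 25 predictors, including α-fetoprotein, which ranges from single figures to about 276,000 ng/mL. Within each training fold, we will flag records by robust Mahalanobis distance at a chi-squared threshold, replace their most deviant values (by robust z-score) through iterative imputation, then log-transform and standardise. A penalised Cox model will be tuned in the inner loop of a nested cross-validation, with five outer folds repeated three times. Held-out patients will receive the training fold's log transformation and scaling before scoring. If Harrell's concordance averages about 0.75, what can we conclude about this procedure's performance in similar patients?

I'll follow a very high α-fetoprotein value through the procedure. In a training fold, it meets the outlier screen while still on its raw, heavily skewed scale. A true value of 276,000 ng/mL will almost certainly be flagged, as may many in the hundreds or thousands, and imputation will replace it with something more ordinary. The patient's recurrence stays in the data, but part of its explanation is lost before the logarithm can tame it. That could distort the coefficient or shift weight onto correlated predictors such as tumour size.

Could this also flatter the concordance? It could if difficult test patients were dropped, or if their outcomes influenced the cleaning. But when the same patient is held out, the real value is simply logged, scaled with training parameters and scored. Everyone is evaluated, and the high value keeps its place in the ordering of that predictor. Any damage from training on altered values, including the mismatch with unaltered test values, is therefore already counted in the 0.75.

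I also wonder about the cut-offs. Choosing them after looking at outer-fold results would introduce optimism, but nothing described suggests that, and the penalty is tuned in the inner loop. Each model is trained on about 285 patients, so a final fit on all 356 might, if anything, do slightly better.

I would conclude that 0.75 is a fair internal estimate for this exact procedure in similar patients: in about three quarters of comparable pairs, the patient who recurs earlier receives the higher risk score. New patients should be handled as the held-out ones were. The figure does not establish calibration or show that the outlier step helps. Logging first or omitting replacement might do better, but that would not invalidate this estimate.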